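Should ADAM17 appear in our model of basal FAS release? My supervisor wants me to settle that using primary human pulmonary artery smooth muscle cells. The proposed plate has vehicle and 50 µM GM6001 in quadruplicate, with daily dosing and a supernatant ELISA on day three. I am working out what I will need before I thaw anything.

The ELISA signal comes from whatever recognizable FAS reaches the medium, which could include cleaved, alternatively spliced or vesicle-borne forms. In primary human vascular smooth muscle cells, GM6001 hardly dents that total, yet ADAM17 knockdown lowers it. The drug may miss real cleavage, or knockdown may act indirectly.

Either way, a flat plate cannot justify deleting ADAM17. I'll order two independent shRNAs and a non-targeting control. If inhibition is weak, I'll confirm knockdown and compare supernatant FAS per cell before editing the model.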